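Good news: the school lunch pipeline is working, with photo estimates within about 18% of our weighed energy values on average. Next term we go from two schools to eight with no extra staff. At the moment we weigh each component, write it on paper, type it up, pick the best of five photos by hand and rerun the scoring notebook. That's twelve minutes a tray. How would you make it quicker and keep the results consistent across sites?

I would drop the paper, photo selection and manual reruns first, then weigh only a sample of trays. Two or three minutes for a photo-only tray is a reasonable target.

1. Give every school the same fixed camera mount, light and size marker. Take one photo, retaking only for blur or cropping.
2. Use one form linking the photo, menu and weights to a tray ID, ideally with a USB scale that enters readings directly.
3. Turn the notebook into a nightly script, with one model version and recipe table, that flags missing or implausible values. Check each component against its usual portion before scoring, since one 80 g entered as 800 g can distort a school's results. Correct only clear slips, keeping the original entry.
4. Weigh about 30 trays per new school across several menus, then a random 10%. Taring between components as you plate saves handling.
5. Track signed bias and absolute error by school, since an overall 18% can hide site differences. Investigate if a site exceeds, say, 25% absolute error, and weigh more there until it is resolved.

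Before rollout, rescore your existing trays using the first photo instead of the best. That shows how much your accuracy depends on hand selection. If it worsens noticeably, take three and select the sharpest automatically.

Bring on two schools at a time, each with a one-page guide and a check weight for the scale.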